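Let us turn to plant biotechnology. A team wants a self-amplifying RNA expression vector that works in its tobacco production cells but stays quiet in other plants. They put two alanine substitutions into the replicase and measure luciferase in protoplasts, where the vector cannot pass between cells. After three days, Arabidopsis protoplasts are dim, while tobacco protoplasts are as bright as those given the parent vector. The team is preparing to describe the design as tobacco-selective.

That description could credit the new vector with work done by its parent. Replicase errors can recreate the parental sequence, which may then dominate the RNA within a few days, even in isolated cells. The design could be badly impaired in both plants.

The deciding measurement is the sequence of the RNA inside the tobacco cells. Sample within hours of delivery and then daily, keeping some starting transcript. Treat with DNase, perform RT-PCR over the edited codons, and include a tube without reverse transcriptase. Make sure vector RNA is well above a polymerase-dead control, or you may just be reading leftovers.

Now open the chromatograms. For every edited base, the parental fraction is its peak height divided by all peak heights there. If it grows over time, the brightness does not measure your design. Repeat from a freshly isolated, verified clone to address contamination. If the edits persist, check the remaining sequence and early kinetics before claiming tolerance.

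Evidence for such takeover is limited and comes from animal-cell replicons, so let your own traces decide.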